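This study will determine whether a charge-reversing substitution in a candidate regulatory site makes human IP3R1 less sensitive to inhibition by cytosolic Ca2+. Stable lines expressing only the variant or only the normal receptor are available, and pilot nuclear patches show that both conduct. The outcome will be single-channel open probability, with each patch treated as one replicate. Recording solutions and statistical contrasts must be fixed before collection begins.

The primary contrast will be variant versus normal open probability along the normal receptor's inhibitory limb, at 100 µM Na-ATP and 1 µM IP3 without Mg2+. Verified free Ca2+ will span 0.05 to 300 µM, including 30 and 100 µM.

We chose ATP near its EC50 because maximizing activity with 5 mM can abolish a real genotype difference, which adjusting IP3 would not recover. Since evidence beyond one site is lacking, a secondary contrast at 5 mM will assess ATP dependence. A null result there alone will not count against the site.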